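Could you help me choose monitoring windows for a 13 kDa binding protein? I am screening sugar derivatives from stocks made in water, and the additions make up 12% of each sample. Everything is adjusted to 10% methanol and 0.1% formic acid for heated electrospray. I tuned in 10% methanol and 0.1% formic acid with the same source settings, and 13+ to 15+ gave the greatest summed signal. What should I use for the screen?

Use 13+ to 15+. Windows may need moving when stocks introduce an additive missing from the tuning solution. DMSO at roughly 5–15%, for instance, can lower the charge of an acid-unfolded protein, although findings vary between labs. Your stocks are aqueous and your final solvent matches the tuning solvent, so that cause is absent.

Set each window at m/z = M/z + 1.007, using the protein's average mass for M. Confirm in the first sample's full scan that those three states still lead, then run the screen.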